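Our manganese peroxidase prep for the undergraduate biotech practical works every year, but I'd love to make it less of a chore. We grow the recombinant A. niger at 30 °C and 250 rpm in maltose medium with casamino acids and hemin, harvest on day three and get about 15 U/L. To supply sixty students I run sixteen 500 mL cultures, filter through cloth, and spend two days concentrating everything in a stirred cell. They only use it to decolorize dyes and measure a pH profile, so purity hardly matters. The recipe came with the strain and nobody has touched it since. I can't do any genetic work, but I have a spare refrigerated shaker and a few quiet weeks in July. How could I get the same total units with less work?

I'd try adding soy protein or skim milk, and growing it cooler. Heme-free protein can raise this enzyme's yield as much as hemoglobin does, possibly by diverting proteases, while hemin may do nothing. This doesn't hold for every strain, so test it in yours, but even a fourfold increase would take you down to four flasks for your 120 U.

In July, grow duplicate 50 mL cultures at your usual settings and at 25 °C and 200 rpm, since cooler growth often improves folding and reduces proteolysis. In each shaker, compare your recipe with 5 g/L soy protein or 7.5 g/L skim milk powder, each with and without fresh hemin. Add the proteins from 50 g/L stocks autoclaved for 15 minutes, and keep the casamino acids. If neither helps, try 5 g/L filter-sterilized hemoglobin. Start near pH 4.5, as a higher pH can lower the yield, and try 100 mM MES at pH 6 only if the broth turns very acidic and activity fades. Assay daily through day seven, including no-manganese and uninoculated blanks, then confirm the winner at 500 mL.

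Also try the class experiments with unconcentrated filtrate. Even at 15 U/L, making it half the assay volume gives nearly 0.09 absorbance units per minute with Mn(III) malonate at 270 nm. If the broth's color or buffering interferes, or decolorization is too slow, precipitate overnight with ammonium sulfate at about 80% saturation, spin and dialyze, checking recovery on a small sample first.

Finally, test freezing aliquots at −80 °C in 20% glycerol. If activity holds, one good batch could supply several years of classes.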